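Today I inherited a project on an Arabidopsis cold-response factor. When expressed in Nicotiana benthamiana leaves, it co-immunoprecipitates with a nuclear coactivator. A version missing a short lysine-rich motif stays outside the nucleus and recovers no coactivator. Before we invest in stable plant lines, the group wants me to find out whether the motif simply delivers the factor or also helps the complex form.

Most people would first append a viral import signal to the deletion. Yet restored association would leave me undecided, since that basic peptide might fill in for my motif in binding, even from the opposite terminus. I will instead alter only residue three of the native four-residue core, where importin is least demanding, using alanine and a milder replacement with no appended signal. I will image the leaves, then compare co-IPs with wild type and the deletion. A nuclear mutant that loses the coactivator indicates a role beyond delivery. Continued association leaves that role unsettled.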